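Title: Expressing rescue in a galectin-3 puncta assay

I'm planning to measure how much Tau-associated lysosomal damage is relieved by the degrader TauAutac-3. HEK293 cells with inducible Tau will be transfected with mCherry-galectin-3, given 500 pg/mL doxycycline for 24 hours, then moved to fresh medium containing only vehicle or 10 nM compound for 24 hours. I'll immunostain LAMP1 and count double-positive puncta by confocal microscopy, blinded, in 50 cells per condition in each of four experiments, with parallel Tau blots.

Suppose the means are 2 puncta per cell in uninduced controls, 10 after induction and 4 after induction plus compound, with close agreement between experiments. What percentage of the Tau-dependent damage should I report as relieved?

The uninduced cells have 2 puncta each, so induction adds 8. Assigning that excess to Tau assumes that doxycycline does not itself damage lysosomes. However, 500 pg/mL is only about 1 nM, at least a thousandfold below the microgram-per-millilitre concentrations associated with cellular stress, and it is withdrawn for the final day. It is very unlikely to contribute appreciably.

Tau and puncta may also decline naturally after withdrawal, but the vehicle and compound groups share that interval, so the vehicle value of 10 already includes this recovery.

The compound removes 6 of the 8 excess puncta, giving (10 − 4)/(10 − 2) = 75%. The appropriate report is that 10 nM TauAutac-3 relieved 75% of the Tau-dependent lysosomal damage, measured as galectin-3/LAMP1 double-positive puncta above the uninduced baseline. The alternative figure of 60% describes the fall in total puncta, including background. The parallel blots will show whether Tau loss accompanies the rescue.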